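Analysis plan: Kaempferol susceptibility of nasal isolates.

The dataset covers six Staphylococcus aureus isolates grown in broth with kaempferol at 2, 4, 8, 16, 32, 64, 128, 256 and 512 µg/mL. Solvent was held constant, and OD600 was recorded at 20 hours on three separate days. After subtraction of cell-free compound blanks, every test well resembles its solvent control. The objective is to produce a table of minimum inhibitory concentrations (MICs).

We will report "MIC > 512 µg/mL at 20 hours" for each isolate. Such a statement would be unsafe if only high doses had been tested, because certain flavonols stop growth in a narrow band and permit it again above that band. Here, the twofold series is unbroken and growth occurred throughout, so the conventional entry is justified without further dilutions. The table will give the medium and tested range. Because kaempferol results differ between laboratories, a footnote will advise readers to verify susceptibility in their own isolates.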